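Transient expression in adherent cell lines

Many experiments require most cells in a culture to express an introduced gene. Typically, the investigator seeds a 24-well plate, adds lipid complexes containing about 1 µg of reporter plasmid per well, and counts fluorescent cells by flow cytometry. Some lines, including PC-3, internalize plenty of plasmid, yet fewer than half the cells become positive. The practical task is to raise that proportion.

The most useful adjustment may be a large reduction in DNA. Plasmid is both a template and a stimulus for innate sensors such as cGAS and IFI16, whose downstream defenses can suppress expression. In a responsive line, a customary dose can lie far beyond the optimum, and a tenth as much can turn a positive minority into a majority.

1. Seed 50,000 cells per well, allowing triplicates for each condition and harvest time.
2. Prepare complexes with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid per well. For PC-3, expect the working dose to be near 0.1 µg.
3. Give every well the same lipid volume, which for PC-3 is 2.75 µL Lipofectamine LTX. The resulting high ratio of lipid to DNA is intentional.
4. Let total DNA fall. Empty vector is foreign DNA too, and could erase the gain, although this has not been tested.
5. Record positive fraction, brightness and viable count at 24 and 48 hours, since they may peak at different doses. Select the lowest dose on the plateau. When sorting, judge by viable count × positive fraction.
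6. Assay IFNL1 by RT-qPCR, or interferon lambda by ELISA, across the series and in a lipid-only control. Downstream antiviral genes discriminate poorly because many remain induced at low doses.
7. Separately, try retaining serum during transfection for a modest gain. If expression is still insufficient, consider electroporation.

The evidence rests on a single line, reagent and reporter, so verify the benefit with the intended construct. The immune mechanism is also unproven, since the altered ratio may itself make better complexes. Little gain is expected in HEK-293T, which largely lacks these sensors, or in T cells, where uptake may be limiting. Cytokine induction after transfection identifies candidates better than sensor expression does.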